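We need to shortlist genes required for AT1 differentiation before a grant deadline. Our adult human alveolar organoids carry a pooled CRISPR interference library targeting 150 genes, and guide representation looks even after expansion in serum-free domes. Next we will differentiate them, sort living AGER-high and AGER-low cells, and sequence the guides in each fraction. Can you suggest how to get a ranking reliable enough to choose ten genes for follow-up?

Protect cell recovery first, or your ranking may reflect which knockdowns survive harvesting. Under the familiar regimen of LATS inhibition without Wnt activators or growth factors, adult organoids can deteriorate and resist gentle dispersal.

Leave every expansion component in and simply add the inhibitor for a week, trying TRULI at 10 µM. That suffices for AGER induction. TrypLE may still take thirty minutes, so monitor at four-minute intervals. Surface AGER sorting needs validating, so pilot it and scale up from live positive singlets per dome. Only some cells convert, and mostly incompletely, so interpret hits as regulators of the transition.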